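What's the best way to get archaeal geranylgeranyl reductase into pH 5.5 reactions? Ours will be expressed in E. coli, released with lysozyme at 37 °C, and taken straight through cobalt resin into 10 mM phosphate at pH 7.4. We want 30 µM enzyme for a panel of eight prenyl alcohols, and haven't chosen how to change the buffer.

Best answer: Taking a protein from its preparation buffer into a more acidic one can make it precipitate, so that real substrates seem inactive. With this reductase, that problem belongs to material enriched by heating lysate. The explanation may be heat damage or host molecules carried along with it.

Your route avoids both, since it never exceeds 37 °C and the resin removes most host material. Enzyme made this way tolerates the shift.

Just dilute it as you set up, with no dialysis or gradual titration. Combine the enzyme with 100 mM succinate at pH 5.5, 200 µM FAD and 500 µM substrate, and confirm the pH as usual. Start with 65 mM fresh dithionite and incubate for 80 minutes at 37 °C.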